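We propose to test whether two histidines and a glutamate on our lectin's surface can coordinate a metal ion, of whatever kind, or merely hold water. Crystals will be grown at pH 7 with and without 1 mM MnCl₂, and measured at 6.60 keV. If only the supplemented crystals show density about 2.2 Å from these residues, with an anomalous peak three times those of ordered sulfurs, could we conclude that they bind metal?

Review: Chloride from the salt is an obvious concern, but it would sit farther away and scatter more weakly.

The design resembles those in which an occupant is identified by what was added. That can mislead, probably because tighter-binding traces compete for the site: a pocket that needs manganese to fill may hold largely stray zinc. For this to produce an error, however, the claim must depend on the element. Yours concerns a metal of any kind. Zinc may well be present, but manganese, zinc and a mixture all answer yes, whereas water cannot give that peak. Collect at the one energy as proposed, and with that result report a metal-binding site.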